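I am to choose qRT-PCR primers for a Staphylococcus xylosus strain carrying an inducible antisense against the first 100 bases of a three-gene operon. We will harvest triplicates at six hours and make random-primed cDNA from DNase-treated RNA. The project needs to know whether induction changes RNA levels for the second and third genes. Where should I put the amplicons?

The natural choices both lie away from the treated site, and tests with the same limitation can agree misleadingly. Bacterial trees built by different methods can all inherit a wrong genus from one bad alignment.

Here, both signals could stay level while the antisense depletes its binding site, probably through cleavage. Laboratories differ on this, so anyone judging the first gene's knockdown should check with primers straddling the boundary. But the mistake requires using downstream RNA as a stand-in for that site. My question concerns the downstream RNA itself. If it survives a cut further up, then "unchanged" is the correct answer.

I will put one ordinary amplicon inside each later gene, normalise to a stable reference, and report induced versus uninduced 2^(−ΔΔCt) for each.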